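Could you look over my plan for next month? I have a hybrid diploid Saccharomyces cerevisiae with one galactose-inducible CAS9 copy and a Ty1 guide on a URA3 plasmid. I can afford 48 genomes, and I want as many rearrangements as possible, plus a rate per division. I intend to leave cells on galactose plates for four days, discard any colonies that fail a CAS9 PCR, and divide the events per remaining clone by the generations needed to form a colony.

Your rate would rest on an exposure you do not know, and your PCR screen would throw away most of your altered clones. In this hybrid system, about one cell in a thousand survives on galactose plates, and most survivors have lost CAS9 through recombination or chromosome loss. Generations of colony growth therefore do not measure generations of cutting. Those survivors average about three alterations, and you get much the same from a few hours of induction, which most cells survive.

Here is what I would do.

1. Grow one culture without galactose, selecting for the guide plasmid. Plate a sample on glucose as your uninduced control.
2. Transfer the remainder to liquid 2% galactose for 2 or 4 hours, then plate on glucose. This is the change that matters most.
3. Pick separate colonies without favoring any size. A reasonable use of your budget is 36 pulsed clones and 12 controls.
4. Before sequencing, one workable option is to isolate derivatives that have shed the guide plasmid. Grow them without selection and look for loss of its URA3 marker.
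5. Score rearrangements and loss of heterozygosity, meaning regions where one parent's version has disappeared.
6. Divide events by clones in each group, and subtract the control value from the pulsed value. The control earns its place because, in haploids, the guide raises loss of a marker inside Ty1 about thirtyfold even without induction.
7. Report the difference as an approximate rate per division. State that it assumes all events arose in one division, and that any Cas9 lingering after the pulse could push it upward.

If you also run galactose plates, keep the CAS9-negative colonies as useful material, and list the event that removed CAS9 separately when you sequence them. Build the main collection, and calculate the rate, from the pulse.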